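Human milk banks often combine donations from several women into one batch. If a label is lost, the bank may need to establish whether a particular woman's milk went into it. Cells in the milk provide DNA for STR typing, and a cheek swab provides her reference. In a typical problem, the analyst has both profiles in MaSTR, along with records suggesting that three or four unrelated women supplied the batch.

Select the Overall LR, despite its "sub-sub-source" label. It holds the woman in one contributor position, multiplies her locus LRs, repeats this for every position, and takes the mean. The "sub-source" Simple LR drops that consistency requirement. Assume one donor too many, and it is liable to favour including women who gave nothing, whose Overall LRs ordinarily remain around 1 or lower. Report results for both plausible counts. This warning rests on little validation, so confirm your version's definitions and test non-donors against a known batch modelled with an extra contributor.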